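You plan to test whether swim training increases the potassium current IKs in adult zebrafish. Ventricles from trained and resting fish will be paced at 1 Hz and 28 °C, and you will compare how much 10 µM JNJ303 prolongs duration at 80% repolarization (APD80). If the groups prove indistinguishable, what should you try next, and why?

Model answer: Training might alter heart rate, but pacing removes that difference.

The weakness is that a single inhibitor defines the quantity being compared. When it acts at a second site, the response may mostly describe that site. Prolonged bafilomycin, intended to expose protein delivery to lysosomes, can instead hold the protein in the Golgi, probably by stalling its exit.

Likewise, a non-IKs response common to both groups would overstate the current in each, while a real training effect went unseen. JNJ303 hardly touches zebrafish Kv7.1/KCNE1 (IC50 over 100 µM), so its roughly 16% prolongation probably has another source.

Repeat with 100 µM chromanol 293B and time-matched controls. Establish that it extends APD80 − APD25, and that its effect increases when added after 30 minutes of continuing IKr block with 10 µM E4031. Neither is detectable with JNJ303. Only then interpret the group comparison as evidence about IKs.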